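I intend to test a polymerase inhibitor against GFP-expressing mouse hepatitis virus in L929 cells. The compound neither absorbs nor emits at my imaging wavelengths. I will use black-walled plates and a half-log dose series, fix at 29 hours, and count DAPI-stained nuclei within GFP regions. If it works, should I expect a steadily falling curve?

Best answer: Optical interference is the usual worry, but your compound's spectrum rules that out.

However, you are identifying casualties by a signal they must retain, and the hardest hit tend to lose it. Sensory neurons overloaded by a gene vector can similarly lose the stain used to count them, possibly through disrupted protein synthesis.

Your vehicle wells will be past peak GFP, while partly inhibited wells may still be bright. The curve could therefore be shallow, or even rise at low doses, making the drug look weaker than it is.

From about 24 hours, some dying syncytia are attached but GFP-negative, and your score treats them as uninfected. Pick them out as nuclear clusters in DAPI alone, checking your settings against hand-marked examples. Fix at or just before the peak, around 20 to 24 hours, and report syncytia alongside GFP area and cell number.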